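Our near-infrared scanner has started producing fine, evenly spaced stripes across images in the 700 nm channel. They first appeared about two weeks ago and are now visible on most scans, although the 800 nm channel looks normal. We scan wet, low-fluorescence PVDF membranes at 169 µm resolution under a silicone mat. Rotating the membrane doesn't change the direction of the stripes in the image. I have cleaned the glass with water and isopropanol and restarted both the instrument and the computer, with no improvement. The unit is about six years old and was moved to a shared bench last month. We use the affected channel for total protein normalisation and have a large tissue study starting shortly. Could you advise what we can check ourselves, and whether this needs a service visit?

This will probably need a service visit, and I would book it now given your study. Regular stripes that stay fixed relative to the scanner and affect only one channel most likely come from the 700 nm laser, its detector or their electronics. Two things are worth excluding first: electrical interference or vibration at the new bench, and a problem with the mat or glass.

Start by scanning the clean, empty glass without the mat in both channels, with the display contrast turned up. Then scan a dry, previously good membrane without the mat. If the stripes occur only with the mat, wash or replace it. If they persist, switch off nearby centrifuges, shakers and fridges where possible, and plug the scanner into a separate circuit. Check that it is level and that any transport lock was fully released after the move. If possible, try a different sturdy bench, following the manual's moving instructions. Vibration would usually affect both channels, although the higher background at 700 nm can make it more obvious there.

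Next, repeat a scan at 84 µm and at a different speed or quality setting. Stripes with constant spacing in pixels suggest electronics or line acquisition, whereas constant spacing in millimetres suggests something mechanical or optical. Send the original image files, instrument logs and date of the move to the manufacturer, and ask about parts availability. Don't open the housing yourselves.

Until it is fixed, avoid normalising to striped images or filtering the stripes out, as either can bias lanes unevenly. You could use another scanner, or image a total protein stain for the 800 nm channel and remove it before immunodetection, checking for residual signal. Ponceau S can also work, provided you confirm its linear range and that it leaves no troublesome background. Keep one method for the entire study, and after repair, confirm uniformity by scanning a dilution series in two positions before using valuable tissue.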